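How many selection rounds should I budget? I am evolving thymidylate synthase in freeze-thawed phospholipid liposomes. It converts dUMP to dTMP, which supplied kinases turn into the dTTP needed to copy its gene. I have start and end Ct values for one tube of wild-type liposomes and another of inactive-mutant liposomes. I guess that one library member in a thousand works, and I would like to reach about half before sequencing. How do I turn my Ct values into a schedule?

**Best answer:** An inactive template's amplification alone can greatly understate its amplification beside producers. Nucleotides may pass between liposomes despite their charge, even when each holds just one genotype. Your separate tubes could therefore predict far too few rounds.

Get the number from a mixture instead. Prepare your current membrane and one with 30 mol% cholesterol, which lowers permeability. For each, encapsulate the two genotypes separately. Incubate them alone and combined 1:1 after the final thaw, in replicate, with external DNase.

Using template-specific qPCR, calculate A = E^(Ct_start − Ct_end), where E is the per-cycle amplification factor. Extra mutant amplification in the mixture indicates cross-feeding. Choose the membrane with the highest mixed-sample enrichment, F = A_active/A_inactive, that still yields enough DNA. This comparison matters because cholesterol helps only partly, and the evidence comes from a different enzyme.

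You need about a thousandfold change in ratio, so budget ln(1000)/ln(F) rounds, rounded up. That would be ten rounds if F were 2, or five if it were 4. Confirm F with premixed templates before committing.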